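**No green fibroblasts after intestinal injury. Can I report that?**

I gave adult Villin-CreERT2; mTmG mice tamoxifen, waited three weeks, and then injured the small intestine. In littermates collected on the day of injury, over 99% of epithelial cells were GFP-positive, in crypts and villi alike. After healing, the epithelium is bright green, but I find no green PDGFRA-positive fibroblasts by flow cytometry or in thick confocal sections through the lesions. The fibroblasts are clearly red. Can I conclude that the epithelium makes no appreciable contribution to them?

**Best answer**

A trace can reveal descendants only of cells that recombined, so a negative result depends on how completely the starting population was marked. When a brief CreERT2 pulse switches only a minority, reporters can differ more than tenfold in efficiency, and a poor one can hide a real fate. In that situation you would compare reporters in littermates before excluding anything.

Your epithelium, however, was over 99% green at the time of injury, including the crypts. Recombination was effectively saturated, leaving a more sensitive reporter almost nothing to add. If epithelial cells had produced an appreciable share of the fibroblasts, those fibroblasts would have inherited the switched allele. Their red fluorescence also shows that they express the reporter locus.

Go ahead with mTmG and the ordinary interpretation. Report the starting labeling efficiency, the number of mice, and the number of fibroblasts examined per mouse. You can write, "The epithelium made no detectable contribution to PDGFRA-positive fibroblasts in this injury model." There is no need to breed in another reporter.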